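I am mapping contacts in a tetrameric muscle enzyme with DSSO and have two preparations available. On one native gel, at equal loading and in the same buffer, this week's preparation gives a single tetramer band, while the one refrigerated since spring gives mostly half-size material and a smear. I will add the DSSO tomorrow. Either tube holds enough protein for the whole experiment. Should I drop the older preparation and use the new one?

Yes, use the new one. Smaller native gel bands warrant a size-exclusion check before rejection when they appear after DSSO treatment, because a modified complex may split in the gel while surviving in solution. Neither of your samples has met the reagent, so that cannot explain the difference. The older preparation has probably deteriorated, and you have no need to rescue it.

Put the fresh enzyme in an amine-free buffer and reserve an untreated portion. Add freshly dissolved DSSO to the remainder, incubate and quench as usual, and compare the two before digestion.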